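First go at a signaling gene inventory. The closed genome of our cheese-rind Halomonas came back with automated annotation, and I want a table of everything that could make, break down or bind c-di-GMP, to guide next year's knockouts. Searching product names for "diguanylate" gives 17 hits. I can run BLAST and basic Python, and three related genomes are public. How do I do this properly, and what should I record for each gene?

Search by protein domain, because product names both miss and mislabel genes. Run all four proteomes through InterProScan, or HMMER with Pfam profiles and the --cut_ga option.

- For synthesis and breakdown, collect GGDEF (PF00990), EAL (PF00563) and HD-GYP proteins. Inspect HD hits individually, since most do unrelated jobs.
- For binding, collect PilZ (PF07238) and MshEN proteins, then BLAST known receptors such as FleQ, BcsE and PelD. This list will remain incomplete because many receptors lack a recognizable signature.
- Align each family with characterized examples, such as PleD for GGDEF and RocR for EAL, and check catalytic and binding residues. Keep degenerate proteins, which may be receptors.
- Find orthologs by reciprocal BLAST and gene neighborhood, and use tblastn to catch unannotated or broken genes. Keep pseudogenes with an intact GGDEF domain beyond a stop or frameshift, since translational restart or readthrough may yield active enzyme. This doesn't hold everywhere, so mark them uncertain until tested by expression and deletion.

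Give each gene one row, recording locus tag, coordinates, length, original annotation, any disruption and nearby start codons, domain order, sensor domains, membrane segments, catalytic residues, inhibitory site, neighbors, likely operon, orthologs, predicted role and confidence. Score both domains separately in GGDEF-EAL hybrids, note database versions, and check that you can account for all 17 original hits.

For knockouts, start with conserved, apparently active enzymes near polysaccharide or flagellar genes. Those unique to your isolate are worth adding if rind adaptation is the interest.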